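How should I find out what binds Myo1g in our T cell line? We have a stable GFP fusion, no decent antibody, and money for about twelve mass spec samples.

I'd do GFP nanobody pulldowns with label-free quantification, using four biological replicates each of GFP-Myo1g, free GFP and membrane-targeted GFP, sorted for similar expression. The membrane control identifies proteins that merely share Myo1g's location.

Start with 20 to 50 million cells per sample in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 1 mM EGTA and protease and phosphatase inhibitors. Include 5 mM MgATP to release actin and its passengers. Bind for an hour at 4°C, wash three times quickly, and digest on the beads.

Before paying for runs, blot a pilot for GFP and calmodulin, the expected light chain. Calmodulin can wash off even in EGTA, so its absence doesn't rule out binding. Run a parallel pilot with 1 mM calcium replacing EGTA, which may recover it, though calcium strips it from several myosins.

If Myo1g stays insoluble or you mainly want transient partners, spend the samples on TurboID instead. Confirm the best hits by reciprocal pulldown, blotting for GFP.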